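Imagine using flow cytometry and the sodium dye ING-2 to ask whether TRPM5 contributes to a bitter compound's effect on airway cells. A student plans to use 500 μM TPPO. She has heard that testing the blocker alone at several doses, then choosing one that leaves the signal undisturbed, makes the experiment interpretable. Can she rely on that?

**What does skipping the check risk?**
She could wrongly exclude TRPM5. In SBFI-loaded HGT-1 cells, 500 μM TPPO itself raises the signal, concealing the channel's role. Her assay might share that problem.

**How dependable is the remedy?**
It exposes shifts, but may yield no usable dose. A passing dose provides supporting evidence only.

**What should she do?**
She should run solvent, agonist, TPPO, combination and unstained TPPO tubes at 500 μM and two lower doses. If a dose expected to block preserves baseline and background, she compares combination minus TPPO with agonist minus solvent. Otherwise, she uses verified knockdown.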